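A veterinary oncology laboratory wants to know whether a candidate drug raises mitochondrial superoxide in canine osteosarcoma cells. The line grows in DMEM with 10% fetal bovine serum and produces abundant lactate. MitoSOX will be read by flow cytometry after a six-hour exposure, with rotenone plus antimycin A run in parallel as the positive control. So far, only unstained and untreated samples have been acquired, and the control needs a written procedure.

The most consequential choice is the treatment medium, which should lack glucose. In glycolytic cancer cells, hours of rotenone and antimycin A in growth medium may leave MitoSOX near baseline, so that a sound assay appears faulty. Higher doses are unlikely to help. Glucose withdrawal alone also does little, but combining it with the inhibitors can raise the signal greatly. The likely, though untested, explanation is that glucose supplies ATP and the NADPH used in antioxidant defense.

1. Keep the cells in their usual medium until treatment.
2. Prepare glucose-free DMEM with normal glutamine and cystine. Prefer dialyzed serum, since 10% ordinary serum contributes about 0.5 mM glucose.
3. Add 0.5 µM rotenone and 100 µM antimycin A. That antimycin dose is high, so test 1–10 µM as well and adopt the lowest that works.
4. Aspirate the growth medium, rinse twice with warm PBS, and apply the inhibitor medium for 4–6 hours.
5. Stain with 5 µM MitoSOX for 30 minutes, preferably without glucose, which standard HBSS contains. Reduce the dye if staining is not mitochondrial.
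6. Wash and acquire promptly, including a spectrally compatible viability dye.

The evidence is limited and laboratories report mixed results, so establish whether this canine line needs withdrawal. Run vehicle and inhibitors in both glucose-containing and glucose-free medium, and select the shortest exposure that clearly shifts the live-cell median.

Cells rich in the cystine transporter SLC7A11 can die by disulfidptosis within 4–6 hours of losing glucose and may need less time, although the superoxide response does not require high SLC7A11. To confirm specificity, overexpress mitochondrial superoxide dismutase (SOD2), which should remove most of the induced fluorescence. Starved cells may die regardless, so death is not evidence of superoxide.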